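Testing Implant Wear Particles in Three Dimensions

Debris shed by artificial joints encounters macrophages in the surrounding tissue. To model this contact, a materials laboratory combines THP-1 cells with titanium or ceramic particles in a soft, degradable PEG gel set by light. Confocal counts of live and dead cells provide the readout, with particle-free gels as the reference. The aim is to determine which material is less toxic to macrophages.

A toxicity assay needs a healthy baseline, so the cells should enter the gel as monocytes and mature there. It is tempting to prepare macrophages on plastic and distribute one batch among all conditions. Yet tolerance of radical photopolymerization depends on cell state, and mature cells can be lost even in particle-free gels. That background death can obscure differences between materials.

Begin with untreated suspension cells at 5 million/mL. For a thiol-ene precursor with 2 mM LAP, cure thin gels at 365 nm and 10 mW/cm² for two minutes. Next, incubate them in serum-supplemented RPMI with 200 nM PMA for 72 hours. Remove the PMA with at least two washes, and continue in fresh medium.

Score viability on days 1, 3, and 7. Because particles are present during maturation, check CD11b and CD68 in every formulation against conventionally differentiated cells.

Treat this sequence as a default, since laboratories have had differing results and it is not established for particle-laden gels or primary macrophages. A small survival comparison of the two sequences should precede screening.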